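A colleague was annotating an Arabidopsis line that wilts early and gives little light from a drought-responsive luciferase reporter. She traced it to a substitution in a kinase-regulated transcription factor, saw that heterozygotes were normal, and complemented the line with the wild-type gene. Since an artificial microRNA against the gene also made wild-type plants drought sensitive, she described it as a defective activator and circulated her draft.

The draft follows the customary route from recessiveness, complementation and similar survival to loss of function, but a protein frozen in a repressing state can pass all three checks. Plants may die either because targets are repressed or because nothing induces them.

She should introduce the microRNA into the missense line, include empty-vector plants and confirm silencing. Returning luminescence would show that the altered protein causes the shutdown. To describe the normal protein, she should compare native target transcripts in knockouts and wild type, both watered and droughted. The label should wait until then.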